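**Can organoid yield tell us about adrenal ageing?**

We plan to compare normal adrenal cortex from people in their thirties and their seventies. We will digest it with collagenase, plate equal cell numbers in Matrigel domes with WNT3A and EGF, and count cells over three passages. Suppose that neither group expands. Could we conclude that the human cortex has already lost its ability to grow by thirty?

**Best answer**

Your assay borrows a culture format from tissues that may build organoids in a different way from yours. A gel suits stem cells, each of which can stay put and divide into a whole structure. Cells that divide only modestly depend on gathering with their neighbours, and a gel probably obstructs that. Their yield then reflects the format as much as the donor.

Adult adrenocortical cells are of the gathering kind. In Matrigel they grow adherently, and most are lost at passaging. Both age groups could therefore score near the floor, hiding any real difference, and you would credit ageing with a failure that the culture produced.

So that conclusion wouldn't follow. Let these cells assemble in suspension, without matrix, where they do expand. The evidence is limited, but this is the supported default. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, wash twice with PBS, and seed about 30,000 cells per well directly in medium. Feed every three days, keeping the floating aggregates. Expansion drops markedly after passage three even in suspension, so compare the ages up to that point, using cells recovered divided by cells seeded.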